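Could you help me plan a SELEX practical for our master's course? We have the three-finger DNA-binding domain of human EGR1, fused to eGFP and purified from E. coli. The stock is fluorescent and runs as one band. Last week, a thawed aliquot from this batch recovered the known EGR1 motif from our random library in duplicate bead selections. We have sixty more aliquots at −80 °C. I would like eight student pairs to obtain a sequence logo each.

Use the stock you have. For an untested human zinc-finger array, I would recommend wheat germ extract, because bacterially made protein often gives no motif, and fluorescence and a clean band cannot tell you whether it will. Your batch, though, has already recovered the right motif after thawing, in the very assay the students will run. That is the evidence that counts, so there is nothing to gain by changing the source.

Keep last week's protein amount and number of rounds, along with any conditions that differ from this standard plan.

1. Thaw fresh aliquots on ice for each session. Have the class include an eGFP-only control, and save some unselected library for sequencing.
2. Load anti-GFP antibody onto protein G magnetic beads, allowing 1 µL of slurry for each selection.
3. Block the beads and plates in BSA for 15 minutes, and wash them.
4. Add the protein, leave it for one hour at room temperature, and wash off whatever has not bound.
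5. Add the library in a mild, zinc-supplemented buffer at pH 7 with about 140 mM KCl. Allow one hour for binding, then wash extensively.
6. Amplify the captured DNA. Follow this with a single extra cycle using fresh primers and nucleotides, and a mung bean nuclease treatment to suppress single-stranded artifacts.
7. Carry the product into the next round with freshly loaded beads, keeping a sample from each round.
8. Barcode and sequence the samples. Have each pair find words enriched over the input, align them and draw a logo.

The pairs serve as replicates for one another, and all should see the familiar GC-rich EGR1 site becoming more common with each round. If one pair sees nothing while the others succeed, check their bead recovery, washing and PCR first, since everyone used the same protein.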